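Dear colleague,

Within a millimetre of a day-old spinal cord bruise, mouse neurons can stain with CC1, an antibody supposed to identify the cells that insulate nerves. The observation is preliminary and unexplained, but it illustrates how a label can gain extra bearers when circumstances change.

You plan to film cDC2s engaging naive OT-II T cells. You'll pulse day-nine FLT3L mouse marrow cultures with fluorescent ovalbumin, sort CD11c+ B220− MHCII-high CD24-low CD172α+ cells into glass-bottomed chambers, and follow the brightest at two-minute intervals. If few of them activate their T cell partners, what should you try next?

I would question their identity before raising the antigen dose. You are naming cells by their staining, as the histologist does, and any other bearer of those markers will be judged as a cDC2. In place of neurons, you have precursors, which can occupy half this gate. They swallow much more antigen than cDC2s but prime poorly, so following the brightest cells favours them and makes cDC2s seem ineffective.

Sort again with CD115 and CX3CR1 added, working cold because CD115 is easily lost. Film the double negatives, which are the functional cDC2s, and put the double-positive precursors in another chamber. Include CD83 to tell mature cDC2s from immature ones. Keep the dim cells in your films, since modest ovalbumin uptake is normal for the ones you want.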